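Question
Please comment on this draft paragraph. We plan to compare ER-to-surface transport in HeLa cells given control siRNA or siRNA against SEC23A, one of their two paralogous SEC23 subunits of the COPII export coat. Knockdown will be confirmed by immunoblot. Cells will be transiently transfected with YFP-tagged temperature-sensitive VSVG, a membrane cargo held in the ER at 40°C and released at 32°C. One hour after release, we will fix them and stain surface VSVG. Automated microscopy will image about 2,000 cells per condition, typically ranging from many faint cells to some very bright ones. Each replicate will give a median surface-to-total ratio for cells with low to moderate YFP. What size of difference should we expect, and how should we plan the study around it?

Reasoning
My first instinct is that removing a coat subunit should slow export a lot, but these cells still have SEC23B. From general knowledge, the two paralogues are largely interchangeable, so we are probably lowering export capacity while leaving the route working. A convincing SEC23A blot wouldn't tell us how much capacity remains.

So when would reduced capacity show? A cell with little VSVG may clear it perfectly well with the remaining coat. A cell that has stockpiled a great deal at 40°C and releases it all at once is much more likely to develop a queue. And the draft keeps only the low to moderate cells. That is normally a sensible guard against overexpression artefacts, but here it could discard the very cells with a phenotype. Even without the gate, the many faint cells would dominate a median.

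Could the bright cells simply be misleading? They may saturate transport even in controls, or be unhealthy, but comparing the two siRNAs at the same total YFP accounts for the effect of load itself. Is one hour too late? Faint cells may be approaching a plateau, which would shrink their difference further, but a backlog in heavily loaded cells should still be visible then. And would more cells help? With 2,000 per condition, the median is already precise, and extra precision won't recover an effect we have gated out.

For the drafted readout, then, I'd expect little or no difference, perhaps under ten or fifteen percent, although that figure is a judgement. I'm fairly confident about the small effect, and only moderately confident that a clear deficit will emerge at high load.

Let's keep the experiment but analyse the whole expression range, with exposures that leave the brightest cells unsaturated. We should plot surface-to-total ratio against total YFP in bins fixed beforehand, and make the main test whether the curves separate as load rises across independent replicates. I'd also include a combined SEC23A and SEC23B knockdown, so that if the curves overlap, we know the assay could have detected impaired export.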